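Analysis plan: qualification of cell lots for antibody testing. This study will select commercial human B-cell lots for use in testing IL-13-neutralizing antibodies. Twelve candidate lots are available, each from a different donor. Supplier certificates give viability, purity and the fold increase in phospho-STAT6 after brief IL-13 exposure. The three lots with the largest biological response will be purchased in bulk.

The primary endpoint will be CD23 induction: the percentage of live B cells positive after 24 hours in 20 ng/mL IL-13, less that in a parallel medium-only culture. This difference alone will determine rank.

Phospho-STAT6 will be a secondary endpoint. A truncated IL-13Rα1 variant, expressed unevenly across donors, sustains early phosphorylation while dampening later responses, so selection from certificates could favor weakly responding lots.

Because supporting donor data are scarce, agreement between the endpoints will be examined, and the leading lots will be confirmed from an independent thaw before purchase.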